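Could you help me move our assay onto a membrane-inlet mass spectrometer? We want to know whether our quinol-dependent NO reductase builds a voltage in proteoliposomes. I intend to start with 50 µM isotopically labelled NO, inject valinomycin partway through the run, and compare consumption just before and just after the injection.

Use separate coupled and uncoupled runs, because your design compares different NO concentrations. Follow both to exhaustion, find your peak rate, and divide uncoupled by coupled slopes at that concentration. High NO clearly inhibits one such enzyme in liposomes only after uncoupling, shrinking the ratio.

Sparse evidence also shows valinomycin, but not CCCP, slowing that enzyme in detergent. Their similar stimulation in liposomes leaves masking unproven. Test both on your solubilised protein at working doses, against untreated and solvent controls, and take one that changes nothing to the spectrometer.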